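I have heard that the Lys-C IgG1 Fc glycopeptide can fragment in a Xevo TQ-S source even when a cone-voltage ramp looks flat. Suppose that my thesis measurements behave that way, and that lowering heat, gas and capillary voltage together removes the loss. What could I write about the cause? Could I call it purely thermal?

A source fragment keeps its parent's retention time. With the native smaller form resolved, I can therefore report F = D/(D + P), using the sialylated parent's area P and the coeluting area D lacking one sialic acid. This fragmentation is known to fall with lower desolvation temperature, gas flow and, less strongly, capillary voltage. Changing all three wouldn't establish a purely thermal mechanism, and cone and offset might matter over wider ranges. I'll give the ranges tested, say that cone tuning left F unchanged, and credit the three adjustments together.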